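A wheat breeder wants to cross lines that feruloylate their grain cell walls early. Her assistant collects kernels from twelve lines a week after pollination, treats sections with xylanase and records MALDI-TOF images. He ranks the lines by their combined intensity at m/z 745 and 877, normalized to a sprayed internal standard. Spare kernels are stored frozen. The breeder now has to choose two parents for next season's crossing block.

**Question 1. Should she cross the two highest-ranked lines?**

She should not rely on this ranking. Week-old kernels have heavily acetylated arabinoxylan and little ferulate. Acetylated oligomers at 743 and 875 produce M+2 isotopes that the instrument counts as 745 and 877, so the leaders may just be the most acetylated lines. An internal standard cannot correct an overlap.

**Question 2. How should the spare kernels be measured?**

Sections should be digested with GH11 xylanase and acetylxylan esterase together, for three hours at 40 °C in saturated humidity. The esterase removes the acetyl groups and thus the interfering peaks. It must first be shown to spare a feruloylated standard, then be dosed to erase the 42 Da ladders. Alkali is unsuitable because ferulate would also be lost.

**Question 3. When can she choose the parents?**

She can choose once 743 and 875 are absent from every line and genuine signal remains at 745 and 877. She should then rank the lines by feruloylated signal divided by nonferuloylated signal, using the same enzyme treatment throughout.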